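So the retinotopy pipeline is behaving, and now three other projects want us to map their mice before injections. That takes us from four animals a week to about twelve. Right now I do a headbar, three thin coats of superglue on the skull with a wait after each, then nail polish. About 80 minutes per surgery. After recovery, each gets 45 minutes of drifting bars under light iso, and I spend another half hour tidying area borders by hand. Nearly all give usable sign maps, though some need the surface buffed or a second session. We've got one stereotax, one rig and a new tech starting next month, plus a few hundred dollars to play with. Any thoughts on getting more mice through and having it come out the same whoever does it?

I'd first replace the three glue coats and polish with UV-curing optical adhesive (NOA61) under a coverslip. It fits your budget, gives everyone the same flat surface and should remove most waiting and buffing. It also stays liquid until lit, so your new tech can fix defects first, whereas superglue and clear dental cement can set with permanent blind patches.

Let the headbar glue dry for ten minutes, put a little NOA61 centrally on dry skull, lower the coverslip and fill from the edges. Remove bubbles, shield the eyes and cure until solid, about two to five minutes, in short bursts to limit heat. Results vary between labs, so compare sign maps and clarity in three or four mice against your current prep before switching. Clear C&B Metabond under glass is the fallback and also fixes the headbar, but a kit may exceed your budget, so borrow some first.

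Twelve mice currently means 16 hours of surgery, nine of imaging and six of borders, so borders are the next saving. Use automated sign map segmentation, such as the Allen Institute's retinotopic_mapping package, with fixed settings, and edit only failures. For injections, a target center on the vessel image is often enough.

For imaging, reanalyze old sessions using half or two thirds of the sweeps, and shorten the protocol if the centers stay within your injection tolerance. Fix the monitor and head holder positions, and standardize temperature and isoflurane, usually around 0.75 to 1%, since deep anesthesia weakens maps.

Batch surgeries over two days, with a headbar placement jig and a photo checklist. Have the new tech remap a few of your mice before working solo, and keep one weekly slot free for repeats.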